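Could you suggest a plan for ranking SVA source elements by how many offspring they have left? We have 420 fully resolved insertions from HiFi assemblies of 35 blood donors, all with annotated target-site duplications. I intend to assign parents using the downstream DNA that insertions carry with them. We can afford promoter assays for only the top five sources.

Most people would count uniquely mapping segments of 30 bp or more. That could bury your best sources, because offspring may carry only about 9 bp, often the parent's target-site duplication, and prolific parents leave siblings that spoil unique mapping.

Keep segments of any length. Compare short ones with candidate parents, requiring a match immediately after the parent's tail, starting with its duplication. Use unrelated flanks as chance controls. For multiple hits, exclude probable copies, which have a trailing poly(A) or share an SVA's duplication pair. Then rank your sources.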